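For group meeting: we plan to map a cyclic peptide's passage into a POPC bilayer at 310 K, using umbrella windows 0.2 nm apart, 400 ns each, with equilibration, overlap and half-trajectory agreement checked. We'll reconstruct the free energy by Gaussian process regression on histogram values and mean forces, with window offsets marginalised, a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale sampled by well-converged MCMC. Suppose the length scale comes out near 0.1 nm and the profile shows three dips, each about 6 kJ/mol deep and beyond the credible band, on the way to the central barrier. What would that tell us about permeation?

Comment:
Three dips would invite a story about the peptide pausing at the headgroups, the glycerol region and the upper chains. At 310 K, 6 kJ/mol is a little over twice the thermal energy, so these would be brief pauses. Poor overlap or drift could fake them, but we are checking both, and converged MCMC makes a stray hyperparameter fit unlikely. Convergence cannot tell us whether the statistical model is appropriate, though.

The length scale is harder to accept. Our peptide is around a nanometre across and the interface fluctuates, so features on a 0.1 nm scale would be surprising. The kernel also sets how quickly the profile forgets its neighbours, and at our window spacing the prior correlation would be only about 0.14. With offsets marginalised, the data supply local shapes and slopes, leaving the fit free to bend back towards its prior mean wherever they are weak. A steady climb could acquire ripples.

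Why would the fit choose such a short scale? Each restraint holds the peptide at one depth, which can also lock in its starting orientation or hydrogen bonding. A window stuck for all 400 ns would have agreeing halves and a small block variance, yet disagree with its neighbours. Treating correlated histogram bins as independent would add more false confidence. The regression can then explain the scatter only as real structure, and the credible band inherits the same mistake.

We would therefore read the dips as unestablished, and more likely artefacts than intermediates. Even real ones would barely affect steady-state permeability, which depends mainly on the highest free energies relative to water and on diffusion there. The greater risk is that the same errors distort the barrier height. Before quoting either, we will compare against MBAR on the existing trajectories to expose kernel effects, and rerun the windows around one dip from independent conformations to see whether it returns at the same depth.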